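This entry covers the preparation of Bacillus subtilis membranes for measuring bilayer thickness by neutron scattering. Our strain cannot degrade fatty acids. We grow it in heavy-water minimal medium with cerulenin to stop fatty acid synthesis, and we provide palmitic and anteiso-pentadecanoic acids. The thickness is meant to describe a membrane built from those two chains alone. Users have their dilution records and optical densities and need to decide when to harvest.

1. Schedule five to eight 1:20 passages for adaptation and clearance. Dilution predicts 0.25% native chains after two, but assumes that synthesis stops instantly and completely.
2. Include a cerulenin culture without fatty acids at each passage, because growth there reveals a failed block. No growth still leaves slight synthesis possible.
3. Analyze fatty acid methyl esters by GC/MS at every passage, because healthy growth does not prove replacement.
4. Harvest only when unsupplied native chains fall below your tolerance. The passage range rests on limited evidence, so your measurements decide.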